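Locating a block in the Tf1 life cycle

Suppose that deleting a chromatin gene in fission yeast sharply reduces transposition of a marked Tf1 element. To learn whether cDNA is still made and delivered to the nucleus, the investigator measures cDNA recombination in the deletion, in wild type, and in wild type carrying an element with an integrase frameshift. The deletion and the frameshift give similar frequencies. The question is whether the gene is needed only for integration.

That match does not establish an integration-specific defect. Integrase protein promotes recombination even without catalysis, and the deletion strain still encodes it, whereas the frameshift removes it. The proper reference is a stable, catalytically dead integrase.

Assay several active-site substitutions in parallel, confirming normal protein levels and no integration. Average their recombination relative to wild type to obtain B, then divide the deletion's relative recombination by B. Expect B near two-thirds, although few alleles support that figure, so measure it. A strain at the frameshift level, slightly under half of wild type, falls roughly a third short.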